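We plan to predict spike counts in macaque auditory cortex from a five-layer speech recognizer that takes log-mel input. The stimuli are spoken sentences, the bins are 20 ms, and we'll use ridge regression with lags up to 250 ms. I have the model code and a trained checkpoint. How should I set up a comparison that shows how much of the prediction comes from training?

Your answer will be a difference from a control, so it depends on what that control lacks. If removing one property damages another, both losses get charged to the first.

Here you want to remove learning while still letting the sound through. The tempting method is to shuffle the checkpoint's weights, since that keeps their distribution. But trained weights are typically larger than initial ones, and once scrambled they probably saturate units. Shuffling can thus destroy stimulus information that a fresh network retains, making training look more useful than it is.

Build the control from the model code with its default initialization, loading neither weights nor normalization statistics. Keep the log-mel preprocessing identical and run several seeds. Then fit your ridge regression, with the same lags, directly to the log-mel input. Early untrained layers should roughly match that score, and if they fall far short, look for saturated or silent units. Once they pass, report trained minus re-initialized.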